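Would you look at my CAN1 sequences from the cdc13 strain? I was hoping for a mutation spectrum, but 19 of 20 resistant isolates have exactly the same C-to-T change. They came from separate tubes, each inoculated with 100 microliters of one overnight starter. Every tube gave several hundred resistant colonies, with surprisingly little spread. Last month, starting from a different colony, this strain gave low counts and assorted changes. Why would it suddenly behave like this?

This is almost certainly a jackpot in your starter. One can1 mutant arose early in that overnight, or in the founding colony, and every tube received its descendants. That explains the identical change, the high counts and especially the small spread, since independent cultures fluctuate widely. Count those 19 isolates as one mutation.

A new mutator would give assorted changes, and a true hotspot should have appeared last month. To check, plate some of the starter on canavanine, if you still have it. It should already show about the same mutant frequency as the tubes, with the same C-to-T change.

For the repeat, streak from the freezer and start each tube from its own colony. Grow to saturation, plate on canavanine, and sequence one randomly chosen resistant colony per culture, aiming for 50 or more. Patching separate colonies on YPD and replica plating is a cheaper way to collect that many. Last month's isolates can join the set if you keep one per independent culture.

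If you also want rates, run a fluctuation test with 12 to 24 cultures started from about 1,000 cells each. Your 100 microliters carried roughly ten million, enough to transfer existing mutants even from an ordinary starter. Only if the same change keeps appearing from independent colonies would I pursue it as a hotspot.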